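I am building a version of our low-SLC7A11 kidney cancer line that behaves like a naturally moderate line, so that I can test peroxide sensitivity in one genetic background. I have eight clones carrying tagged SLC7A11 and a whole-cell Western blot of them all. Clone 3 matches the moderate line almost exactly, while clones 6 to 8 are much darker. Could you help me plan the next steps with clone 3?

Keep all eight clones and choose by cystine uptake, expecting the right one to have a darker band than your reference. Added SLC7A11 tends to deliver less uptake per unit of protein, even at moderate expression. It probably has to compete with other transporters for SLC3A2, which it needs to reach the surface, and your blot also counts copies left inside.

1. Assay unstressed parental cells, clones and reference together in 12-well plates, using 5 µM cystine with 0.04 µCi of [14C]cystine per well. Stay within the linear time range and confirm specificity with erastin.
2. Divide each line's background-corrected counts per cell by the parental value.
3. Select the clone whose fold uptake matches the reference, however heavy its band.
4. Confirm that it responds to peroxide as the reference does. Moderate uptake can protect cells while very high uptake can increase death, so a missed target could reverse your conclusion.

The evidence for this shortfall is limited to a few lines with C-terminal tags, so let your assay establish its size.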